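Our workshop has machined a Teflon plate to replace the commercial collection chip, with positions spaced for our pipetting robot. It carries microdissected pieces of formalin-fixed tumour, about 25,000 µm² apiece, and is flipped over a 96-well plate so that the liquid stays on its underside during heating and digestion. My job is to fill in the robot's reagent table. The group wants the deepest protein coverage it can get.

The holder is new, but the samples still hang from Teflon. I will program 13 µL of 25 mM triethylammonium bicarbonate and leave the customary dodecyl maltoside out of every reservoir. With so little surface to protect against, the detergent probably offers no benefit, and it loosens the drop. I expect identifications to slide as more is added. Other groups' findings vary, so the robot's first run will compare five matched regions with detergent against five without, searched separately, before I lock the table.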